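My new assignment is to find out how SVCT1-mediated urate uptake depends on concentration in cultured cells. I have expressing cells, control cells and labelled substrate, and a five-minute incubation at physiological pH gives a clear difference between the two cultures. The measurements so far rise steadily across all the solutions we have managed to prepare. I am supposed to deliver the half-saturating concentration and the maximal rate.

Solubility is what limits me, and extrapolating from the rising limb won't locate a plateau. Buffer at pH 10 would let me reach 1.5 mM.

My instinct is to halve the expected uptake for dianion formation and take off more for stress. That instinct misleads here. SVCT1 moves urate about as well at pH 10 as at pH 7.4 during five minutes, even though acid slows it. The support is modest and doesn't extend to long exposures or other carriers, so I'll test my own cells.

I'll use 10 µM tracer in sodium-matched Krebs–Ringer at each pH, buffering the alkaline arm with 20 mM CAPS. Net clearance is cell counts/mg/min over medium counts/µL, minus the control value. If the two clearances agree with reasonable precision, accumulation is linear and the monolayers remain intact, I'll collect the alkaline curve. If they differ substantially, I'll settle for neutral clearance.

Clearance times concentration gives v for fitting Vmax × S/(Km + S). I'll record both constants as pH 10 values and treat any Km near 1.5 mM as approximate.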